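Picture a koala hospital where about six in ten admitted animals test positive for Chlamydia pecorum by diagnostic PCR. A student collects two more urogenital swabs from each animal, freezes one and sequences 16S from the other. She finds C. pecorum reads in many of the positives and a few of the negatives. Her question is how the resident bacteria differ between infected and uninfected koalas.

Six in ten is the number to notice. If testing catches 95% of infections, every hundred koalas include about three misses among 43 negatives, or 7%. So those reads could be real, however good the PCR's detection limit, because it cannot detect what its swab left behind. She should extract the frozen swabs, run specific qPCR in replicate with blanks and double-negative animals, and reclassify confirmed cases if those controls stay clean. The limited evidence comes from human chlamydia, so only her retesting can show how often koalas confirm.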